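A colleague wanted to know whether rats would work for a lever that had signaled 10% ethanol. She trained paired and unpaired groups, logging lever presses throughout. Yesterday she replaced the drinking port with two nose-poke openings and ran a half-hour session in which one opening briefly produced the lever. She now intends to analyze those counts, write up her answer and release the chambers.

She should keep the chambers for about four daily tests without ethanol. A first test can miss reinforcement by an ethanol cue, which may show only on certain later days and only in lever-engaging rats, or sign-trackers. She should compare active-minus-inactive pokes between groups across sessions, also contrasting sign-trackers with other paired rats. Exploration of unfamiliar openings is an unproven explanation, and brief habituation cannot assure immediate success. Laboratories differ, with food cues elsewhere commonly working in one session without reported habituation, so she should check her own time course.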